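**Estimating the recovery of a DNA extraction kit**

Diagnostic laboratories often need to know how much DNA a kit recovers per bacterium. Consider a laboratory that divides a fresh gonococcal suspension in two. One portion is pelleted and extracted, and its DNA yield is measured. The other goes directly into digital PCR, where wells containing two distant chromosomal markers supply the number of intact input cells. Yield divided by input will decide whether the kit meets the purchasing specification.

Confine the input cells in their wells before they encounter PCR mix. Gonococci can disintegrate in these reagents, so even a hurried premix may separate the markers before partitioning. An undercounted input then makes a poor kit look efficient.

Use a chip that retains earlier additions, such as a suction-loaded dead-end array. Partially fill it with cells diluted in Graver-Wade medium to approximately 0.1 per well. Introduce concentrated mix to reach about 1x, apply oil at once, and cycle after 10 minutes at 95°C.

For N wells, the cell count is N × ln[q0/(qA × qB)], where q0 is the double-negative fraction and qA and qB are the negative fractions for each marker. Multiply by the dilution factor and by the ratio of suspension volume extracted to volume analyzed. This is the denominator for recovery.

Verify it against plated dilutions and a supernatant control. Because long fragments can imitate cells, the net bias of premixing is uncertain and requires a parallel run. If the chip fills only once, change chips or validate rapid premixing with a hold-time series.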